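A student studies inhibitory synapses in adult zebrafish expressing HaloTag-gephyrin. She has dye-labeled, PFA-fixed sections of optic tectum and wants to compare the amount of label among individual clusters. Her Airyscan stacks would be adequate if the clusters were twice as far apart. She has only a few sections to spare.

**1. If she enlarges the tissue in a gel, should she soften it as most protocols do?**

She should begin without softening. Protease or hot SDS may dislodge gephyrin together with its dye, lowering the very intensities she wants. Twofold expansion of brain can work without either, although tough or heavily fixed tissue may still need treatment.

**2. What should she do, and will water swell the sample too much?**

She should anchor with 0.033 mg/ml acryloyl-X for an hour, then form a gel of 2.7 M acrylamide, 0.2 M sodium acrylate and 0.2 mg/ml bis-acrylamide. Three 60-minute soaks in pure water complete the expansion. Light anchoring, little acrylate and intact tissue probably act together to keep it near twofold. Substituting PBS would reduce the separation she gains.

**3. How will she know it works in fish?**

She must test one section, because the approach was developed in mouse and findings differ between labs. Landmarks should lie twice as far apart, without cracks or warping. Background-subtracted signal totaled over matching areas should hold steady, even though the dye is about eight times more dilute.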